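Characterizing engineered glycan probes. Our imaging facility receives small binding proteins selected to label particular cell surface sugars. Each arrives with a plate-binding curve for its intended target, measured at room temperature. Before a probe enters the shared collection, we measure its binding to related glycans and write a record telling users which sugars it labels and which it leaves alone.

1. Obtain each glycan as both a polyacrylamide and a human serum albumin conjugate. This is the essential step, because one presentation can conceal a ligand and make a probe seem more selective than it is. Evidence for this is slim, so judge each probe by its own paired results.
2. Coat at about 10 µg/ml, verify coating and titrate the probe, subtracting the appropriate glycan-free carrier. Good coating alone cannot validate a negative, since the probe may not reach the sugar.
3. Assay at room temperature and 4°C, because weak binding may need the cold.
4. Stain glycosyltransferase transfectants and empty-vector controls to see whether naturally displayed glycans support the pattern.
5. Establish that signals are specific by preincubating with soluble conjugate, initially near 400 µg/ml, with a non-binding conjugate for comparison.
6. Enter confirmed binding on either carrier with its conditions, keeping conflicting results separate so that users see the dependence on presentation. Enter "no detectable binding" only after both carriers fail at both temperatures with sound controls and no contrary cell staining. Label other negatives unresolved.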